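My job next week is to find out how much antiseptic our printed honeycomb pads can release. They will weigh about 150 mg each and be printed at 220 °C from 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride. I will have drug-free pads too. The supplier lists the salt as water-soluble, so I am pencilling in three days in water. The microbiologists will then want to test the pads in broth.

On reflection, the supplier's solubility describes unheated powder, and I am measuring a print. This blend printed at 210–220 °C keeps almost all its octenidine in water, yet lets nearly all of it go within three days in 2 wt% Tween 20. I need that surfactant in the liquid, or my answer will be far too small.

I'll make it with 20 g of Tween and 980 g of water. Each weighed pad gets 20 mL and 72 hours of shaking at 37 °C. I'll run water pads for comparison and another set in the microbiologists' broth without surfactant. Culture media free only about a tenth or less from these prints, so handing over just the Tween number would exaggerate what their bacteria meet.

For readings at 280 nm, I need standards in all three liquids and soaks of the drug-free pads as blanks. The fraction is concentration times volume over the load, which is about 3 mg per pad. Sampling only at the end spares me a withdrawal correction.

My benchmate asks, "Are you sure Tween will do it for these pads?"

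Yes, for releasable drug I can rely on it, because this is the very blend, loading and printing range in which it works. What a real wound would receive is a separate, unsettled matter. I'll make the Tween solution on Monday and run the broth beside it.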